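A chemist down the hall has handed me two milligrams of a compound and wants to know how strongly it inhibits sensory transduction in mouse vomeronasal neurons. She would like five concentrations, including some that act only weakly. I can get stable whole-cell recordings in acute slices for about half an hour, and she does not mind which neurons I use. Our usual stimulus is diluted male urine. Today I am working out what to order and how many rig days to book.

Order 17β-estradiol 3,17-disulfate (E1050), apply it at 10 nM, and book plenty of days for finding apical responders. At −70 mV I can plan on about 500 pA from such a cell, so her weak doses, blocking perhaps 20%, would remove 100 pA. Our 1:100 urine would give just 2–4 pA in total, and those doses would disappear into noise. Holding at −100 mV would not close that gap.

Responders may be one in eight at best and under one in a hundred at worst. Calcium imaging might shorten my search.

Once I have one, I will repeat 5 s puffs in matched DMSO vehicle to learn its recovery interval, rundown and coefficient of variation (CV). I need enough pulses per condition, n, to bring CV × √(2/n) below 0.07. Each dose then gives 1 − I(drug)/I(control), checked by washout.

Support for these amplitudes is narrow, so my first responders must confirm them under our conditions. She will get an apparent IC50, since I cannot tell receptor inhibition from channel block.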